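In cells fixed after exposure to IL-10, vesicles containing its receptor seldom coincide with spots of the autophagy protein LC3. Delivery nevertheless occurs, as slowing traffic with bafilomycin reveals. Each meeting is probably too short to be photographed often.

Conversely, histone H3.3, a customary marker of rapid chromatin renewal, is abundant at certain fly chromatin boundaries where direct labelling shows slow renewal. It possibly persists there longer. Both images and peaks confound entry with length of stay.

**Worked case.**

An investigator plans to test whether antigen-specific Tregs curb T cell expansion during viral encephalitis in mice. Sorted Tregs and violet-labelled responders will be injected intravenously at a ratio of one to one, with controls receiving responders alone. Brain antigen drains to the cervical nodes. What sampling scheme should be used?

The obvious sampling site is a temporary stop, whose occupancy rises whenever exit slows. Control responders move on, like the receptor, whereas those accompanied by Tregs may persist, like the histone. Sampling only there could make inhibition look like stimulation. Unlike the receptor, however, departing cells are readily counted downstream, so a trapping drug is optional.

These Tregs appear to delay emigration as well as division, and a single node harvest, even on day 3, can contain more responders with greater dye dilution despite suppression. The investigator should sample three to five mice per group on days 3, 4 and 5, recording absolute counts and dye profiles in node, spleen and brain. Excess divided cells confined to the node suggest retention, while less dilution and fewer cells across sites, without additional death, support suppressed proliferation.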